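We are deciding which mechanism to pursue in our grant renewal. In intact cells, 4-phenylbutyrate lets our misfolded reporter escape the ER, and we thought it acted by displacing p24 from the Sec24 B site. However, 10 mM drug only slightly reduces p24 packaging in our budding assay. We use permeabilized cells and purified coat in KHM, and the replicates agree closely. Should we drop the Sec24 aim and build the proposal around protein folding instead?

Keep the aim until you have repeated the assay without acetate. KHM contains about 110 mM, and acetate binds the B-site arginines that recognize cargo and drug carboxylates, so it could mask inhibition.

Use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2 for the reaction, final membrane wash and resuspension. Exchange coat stocks into chloride, and balance the drug's sodium with NaCl.

The size of this interference is not established, so compare both anions at equal ionic strength, with and without drug. Base your decision on the chloride result.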